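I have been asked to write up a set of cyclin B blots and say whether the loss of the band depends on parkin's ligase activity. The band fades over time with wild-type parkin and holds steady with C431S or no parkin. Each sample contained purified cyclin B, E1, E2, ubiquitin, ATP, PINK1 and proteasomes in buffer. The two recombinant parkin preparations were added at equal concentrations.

I should consider what else the mutation could have changed. In cells, parkin can lower a protein by repressing its gene, and C431S can weaken that repression along with ubiquitin transfer. Recovery with the mutant is then ambiguous, and I would need to move intact parkin out of the nucleus to separate the two.

These samples, however, were assembled from purified proteins. They contain no gene to repress and no machinery to make more cyclin B. Each tube started with a fixed supply, so reduced synthesis cannot explain the fading band. The catalytic mutant is the right control, and an export signal would serve no purpose.

I will normalize each time course to its starting band and compare the three conditions across replicates. As usual, I will check that a proteasome inhibitor preserves the total cyclin signal, including the ubiquitin ladder, since modification alone can deplete the main band. I can report that the loss requires parkin's catalytic activity in this reconstituted system. What happens in cells remains a separate question.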